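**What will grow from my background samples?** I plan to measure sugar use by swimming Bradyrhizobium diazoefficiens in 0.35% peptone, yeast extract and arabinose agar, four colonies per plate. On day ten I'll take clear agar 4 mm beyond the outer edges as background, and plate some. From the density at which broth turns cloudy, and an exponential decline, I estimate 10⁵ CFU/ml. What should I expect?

**Best answer:** Your estimate takes its scale from a different material. That builds the first material's properties into the answer, whether or not they carry over. Cholesterol researchers meet this when they expect one transporter to export as large a share into mouse serum as into human serum. Its share is much smaller, possibly because mouse serum has less of the particle that accepts its cargo.

Your borrowed standard is broth. Cells are probably harder to see in a thin, hazy gel, and some appear to swim well ahead of the rim. You would be treating inhabited agar as untouched medium, and could understate sugar use.

Expect roughly 10⁷ CFU/ml, a hundredfold above your estimate. The gaps between colonies are worse, at around 10⁸. Take your background from a separate uninoculated plate incubated alongside. For the counts, disperse 100 µl of agar in 900 µl of diluent and spot total dilutions of 10⁻² to 10⁻⁶. After five days, a 20 µl drop at 10⁻⁴ should show about 20 colonies.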